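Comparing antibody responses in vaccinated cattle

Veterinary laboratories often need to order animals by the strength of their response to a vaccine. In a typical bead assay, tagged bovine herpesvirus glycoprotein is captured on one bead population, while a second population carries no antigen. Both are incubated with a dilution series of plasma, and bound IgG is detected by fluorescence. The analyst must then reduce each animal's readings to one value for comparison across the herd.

The proper summary depends on the upper plateaus, which should first be inspected on a common, unnormalized plot. Polyclonal samples may level off orders of magnitude apart. An individually fitted EC50 is independent of this vertical scale, and consequently overrates animals whose curves are low. It is suitable chiefly when plateaus coincide.

Where they diverge, either of two summaries retains the missing information. The first is the area under the background-subtracted curve, integrated over a fixed log-dilution interval. The second is log(S/B), where S and B are the antigen-bead and control-bead signals at one dilution, with 1/100 a sensible starting point. Proximity to an animal's own plateau does not invalidate this measurement. Further dilution is needed when strong samples converge on the same bead or detector limit.

Support for these summaries is narrow, and each laboratory should verify them by rank correlation with an independent quantitative assay. One dilution suffices for routine work if it performs as well as the area. Neither value should be assumed proportional to concentration.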